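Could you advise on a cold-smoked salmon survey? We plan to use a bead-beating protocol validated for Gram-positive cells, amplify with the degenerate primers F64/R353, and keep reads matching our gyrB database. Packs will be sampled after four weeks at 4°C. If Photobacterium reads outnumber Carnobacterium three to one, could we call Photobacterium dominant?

Most people would worry about incomplete lysis, but your validated extraction covers that. I would look at the step that throws material away before you describe the whole sample. Whenever some members are likelier to be discarded, the remainder understates them. Cell migration assays do this when they count only cells clinging beneath a membrane, missing those that crossed and fell off.

Your database filter could similarly drop much of Carnobacterium and hand Photobacterium a false lead. In meat communities, these primers also amplify the related gene parE, which supplies 70–95% of Carnobacteriaceae reads, while Proteobacteria such as Photobacterium yield only gyrB. I suspect the same in salmon, and it could erase a threefold gap.

Assign reads against both genes, and check Carnobacterium's parE share. Then divide each species' gyrB plus parE reads by the sample's total for both, without halving, and confirm the ranking by qPCR on a few packs.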